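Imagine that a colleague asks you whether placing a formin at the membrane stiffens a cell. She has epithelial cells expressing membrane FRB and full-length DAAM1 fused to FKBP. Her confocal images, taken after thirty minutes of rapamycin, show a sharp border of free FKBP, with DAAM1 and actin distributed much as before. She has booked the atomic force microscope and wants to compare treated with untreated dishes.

What would that comparison tell her? In both dishes the formin is still in the interior, so equal stiffness would say nothing about her question. Rapamycin captures only molecules that wander up to the anchor, and actin appears to keep DAAM1 from wandering.

So she must loosen that grip first. She adds latrunculin A at 500 nM alongside rapamycin at 1 µM and watches minute by minute. At around 15–20 minutes, she should have micron-sized actin nodes and DAAM1 at the border. The nodes are fleeting, so she promptly makes three quick changes of warm medium, keeping 1 µM rapamycin and omitting latrunculin. She images straight away, because actin starts returning within two or three minutes. Only after confirming relocation and following regrowth does she probe stiffness.

Now, latrunculin itself softens cells. Her control must therefore undergo the same pulse and washout without rapamycin, and be probed at the same recovery time. Remember that she is studying recovering cells, and that this recipe has had little testing. She should rehearse it on the confocal first.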